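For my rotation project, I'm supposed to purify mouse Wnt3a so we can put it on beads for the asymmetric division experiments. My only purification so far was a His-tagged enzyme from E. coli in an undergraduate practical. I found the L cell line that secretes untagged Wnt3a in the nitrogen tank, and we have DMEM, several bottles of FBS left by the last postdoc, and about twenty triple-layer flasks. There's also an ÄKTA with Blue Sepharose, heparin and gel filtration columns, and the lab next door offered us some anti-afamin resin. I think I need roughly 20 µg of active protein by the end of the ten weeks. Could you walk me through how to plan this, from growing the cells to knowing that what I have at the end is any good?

I'd use the established Willert purification, which runs Blue Sepharose, gel filtration and then heparin. Wnt3a is lipidated and sticky, so keep it cold, in 1% CHAPS and in low-binding tubes. Skip the anti-afamin resin for now, since it yields a carrier complex and may not recognize bovine afamin. If you try it later, grow the cells in FBS that hasn't been heat-inactivated, because heating at 56°C appears to damage afamin and leaves less of that complex to capture.

Spend two weeks expanding the cells, checking for mycoplasma and setting up a TOPFlash reporter assay. Test each FBS lot in a small dish and reserve the best, because serum strongly affects yield. Then split 1:10 into DMEM with 10% FBS, harvest after four days, refeed and harvest three days later. Twenty flasks give about 4 L over both harvests. Expect roughly 100 to 200 µg per liter going in and substantial losses, so pilot 500 mL by week four and leave time for two full runs.

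Filter the medium, add Triton X-100 to 1%, and load onto Blue Sepharose, checking that your column is large enough, as published preps use around 100 mL of resin. Wash with 20 mM Tris pH 7.5, 150 mM KCl and 1% CHAPS, then elute with 1.5 M KCl in that buffer. Concentrate the positive fractions and run gel filtration in PBS with 1% CHAPS. Bind the Wnt pool to heparin and elute with a gradient to 1 M NaCl. Follow Wnt by western, since the UV trace mostly shows serum proteins, and keep every flow-through.

Good material shows a dominant band near 40 kDa, which you can quantify against BSA standards on Coomassie. It should activate the reporter at tens of ng/mL, comparably to commercial Wnt3a. Include a matched buffer control and dilute well, because CHAPS is toxic. Snap-freeze aliquots and store them at −80°C.

Aim to couple beads by week eight, avoiding Tris during amine coupling. Test the washed beads on reporter cells, with DTT-inactivated Wnt beads as a control. If the pilot disappoints, buy carrier-free Wnt3a so the experiments can proceed.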